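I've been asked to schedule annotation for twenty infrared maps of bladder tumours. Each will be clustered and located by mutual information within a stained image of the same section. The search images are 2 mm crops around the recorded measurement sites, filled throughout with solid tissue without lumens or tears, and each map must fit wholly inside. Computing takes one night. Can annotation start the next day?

I'm relying on a top score, so could some windows score well for a reason unrelated to fit? With mutual information, the familiar culprit is bare glass. A tissue cluster lying over it counts as agreement, which can drag a map to an edge or hole and send the annotator to the wrong place.

That requires some candidate window to contain background. These crops have none, and no window can extend beyond them. The maps come from the same unbroken tissue. Every pairing is therefore tissue with tissue, and a penalty on tissue–background pairs would be zero everywhere.

I'll run ordinary mutual information overnight and book annotation for the following day.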